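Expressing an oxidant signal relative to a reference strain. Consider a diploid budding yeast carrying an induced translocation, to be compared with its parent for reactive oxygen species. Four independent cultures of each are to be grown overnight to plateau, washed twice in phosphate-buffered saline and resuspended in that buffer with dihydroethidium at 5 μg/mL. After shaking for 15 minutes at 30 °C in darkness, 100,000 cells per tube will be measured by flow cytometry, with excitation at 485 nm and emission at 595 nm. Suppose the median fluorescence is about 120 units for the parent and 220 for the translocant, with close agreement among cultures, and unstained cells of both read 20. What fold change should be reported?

My first instinct is to divide 220 by 120, which gives 1.83, but both readings include fluorescence unrelated to the dye. An equal background cancels in a difference, whereas in a ratio it pulls the result toward one. Subtracting the unstained value of 20 leaves 200 units for the translocant and 100 for the parent.

Next I ask whether the strains could differ in signal per cell without differing in oxidation. Translocations can produce larger or clumpier cells, and a cytometer reports total fluorescence per event. To explain this result, translocant events would need to contain roughly twice as much material. I would expect that to raise autofluorescence too, yet both strains read 20 unstained. Some of that could be instrument background, so it is not proof of equal size, but it gives me no reason to suspect a doubling. The scatter data collected in the same run will show any gross difference and allow gating on single cells.

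I also consider dead cells, which can stain very brightly with dihydroethidium and might be more common in the translocant. A small bright population could inflate a mean considerably, but it would barely move the median. Doubling the median would require a large dead fraction, which is unlikely after a single overnight culture and would be obvious in the histogram. Both strains are also sampled at plateau and stained in the same buffer, which limits differences due to growth phase or medium.

I would report a 2.0-fold increase in background-subtracted median dihydroethidium fluorescence, calculated as (220 − 20)/(120 − 20). I would describe it as a relative oxidant signal, because these optical settings do not separate the superoxide-specific product from ethidium formed by other oxidation.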